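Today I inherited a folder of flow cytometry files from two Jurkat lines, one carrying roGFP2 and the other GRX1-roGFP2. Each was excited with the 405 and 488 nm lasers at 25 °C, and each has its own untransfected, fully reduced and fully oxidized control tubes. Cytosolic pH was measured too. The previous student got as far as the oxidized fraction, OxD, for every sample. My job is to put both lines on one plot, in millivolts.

I need two midpoints. Glutaredoxin is a catalyst, but attaching it can alter the sensor's own disulfide stability, whichever instrument reads the fluorescence. The control tubes only set the endpoints and cannot reveal this.

I'll calculate E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7), taking −278 mV for roGFP2 and −290 mV for the fusion. A shared value would make the fusion line look roughly 10 mV too oxidizing relative to the other. That gap has limited support, so I'll request paired titrations of the purified proteins.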